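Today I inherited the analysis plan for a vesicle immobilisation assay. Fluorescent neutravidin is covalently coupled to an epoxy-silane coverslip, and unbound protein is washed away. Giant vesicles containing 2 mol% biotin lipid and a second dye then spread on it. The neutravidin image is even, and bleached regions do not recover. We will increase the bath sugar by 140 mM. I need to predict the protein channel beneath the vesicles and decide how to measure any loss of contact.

I expect the protein image to stay even, but I should check my reason. Absent bleaching recovery would not be enough by itself. When neutravidin bridges lipids in two fluid membranes, blisters can stretch the bonds and drive them sideways intact, even though they hardly diffuse. Dark holes then appear in the linker channel.

Here the labelled protein is covalently attached to glass. It has no fluid anchor on which to slide. The shock may still lift the vesicle membrane, but a connection would fail by biotin unbinding or by its lipid pulling out of the membrane. Either way, the fluorescent protein stays on the coverslip. The ordinary prediction holds, and I can measure contact from the membrane as usual.

1. I will record both channels before the shock, along with a dark frame and an illumination reference, and keep the acquisition settings fixed.

2. I will add the sugar gently and image from the first seconds. A second chamber will receive the same volume of matched buffer to reveal any disturbance from pipetting.

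3. I will subtract the camera background, correct uneven illumination and use a nearby vesicle-free region to track photobleaching of the coating.

4. I will compare the corrected protein intensity under each vesicle before and after addition. I expect a ratio close to one, with no new pattern. If it changes, I will check focus and coating stability first.

5. I will locate lifted membrane in confocal stacks of the lipid dye, adding reflection interference images if the gaps are too shallow to resolve. Dividing the area still close to the glass by its starting value gives the relative contact area.

My prediction will show a uniform protein field whether or not domes form above it. That channel reports where the coating is, so all conclusions about detachment will come from the membrane images.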